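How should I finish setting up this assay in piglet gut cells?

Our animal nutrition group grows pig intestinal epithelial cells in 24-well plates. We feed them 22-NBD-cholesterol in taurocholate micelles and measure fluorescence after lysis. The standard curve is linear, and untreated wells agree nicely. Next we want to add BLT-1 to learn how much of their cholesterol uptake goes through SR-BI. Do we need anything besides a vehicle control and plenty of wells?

You need a second tracer more than extra wells, because 22-NBD-cholesterol can conceal SR-BI activity. In micelle-fed Caco-2 cells, expect 10 µM BLT-1 to leave its signal at roughly vehicle level while removing over 60% of 21-methylpyrenyl-cholesterol uptake. The evidence is narrow and labs disagree, so check your pig cells as follows.

1. Give each probe at 5 µM for three hours in lipid mixtures containing 2 or 5 mM taurocholate. A carrier-dependent tracer should rise steeply at 5 mM. A small rise suggests that it bypasses the micelles.
2. Wash with buffer containing 2 mM taurocholate and lyse in 0.5% SDS. Read against standards in lysate, using excitation/emission of 330/400 nm for pyrene and 470/530 nm for NBD.
3. Pilot BLT-1 with both probes. If only pyrene falls, that supports specific inhibition, and its effect and variance should set your well count.

Before calling NBD your passive control, test it against ezetimibe and SR-BI or NPC1L1 knockdown. High-dose ezetimibe can reduce its uptake in Caco-2 cells, as can SR-BI deletion in mouse macrophages.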